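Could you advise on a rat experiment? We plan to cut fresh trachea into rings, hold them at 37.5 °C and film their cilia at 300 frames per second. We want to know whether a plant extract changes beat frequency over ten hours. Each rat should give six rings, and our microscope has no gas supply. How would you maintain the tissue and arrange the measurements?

Your extract needs hours to act, and throughout those hours the tissue will also be adjusting to life outside the animal. An isolated preparation can remain vigorous while its baseline moves, so any change from the first reading mixes treatment with time in the bath. If your rings speed up unprompted, an inert extract will look like a stimulant and a mild inhibitor may be missed.

I can only suspect this in rat, but it happens in mouse. Fresh mouse trachea keeps up its beat frequency for twelve hours at 37.5 °C in just 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, with no added calcium, magnesium, buffer or CO₂. Frequency rises by roughly a third, for unknown reasons, and falls if glucose is omitted.

Pilot that bath on untreated rat rings for the full ten hours, alongside L-15 medium with 10% fetal bovine serum, checking pH, viability and bead transport too. If it serves, give three rings per rat the extract and three the vehicle, and compare them at matching times.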